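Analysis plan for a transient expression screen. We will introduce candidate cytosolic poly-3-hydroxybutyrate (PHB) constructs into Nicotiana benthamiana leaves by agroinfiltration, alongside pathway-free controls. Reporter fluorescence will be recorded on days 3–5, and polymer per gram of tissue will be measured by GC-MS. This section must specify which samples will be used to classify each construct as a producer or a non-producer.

The primary endpoint will be PHB on day 13, after the same leaves, including controls, receive a repeat of their original mixture on day 5. Both the delay and the repeat will be retained, because either may account for the measurable yield. Limited evidence shows that functional constructs can give no detectable polymer during peak reporter expression, so blank day-5 samples will be recorded as inconclusive. Quantifiable PHB above controls on either date will identify a producer. No construct will be classed as a non-producer without a day-13 blank and successful detection of PHB in spiked leaf tissue.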